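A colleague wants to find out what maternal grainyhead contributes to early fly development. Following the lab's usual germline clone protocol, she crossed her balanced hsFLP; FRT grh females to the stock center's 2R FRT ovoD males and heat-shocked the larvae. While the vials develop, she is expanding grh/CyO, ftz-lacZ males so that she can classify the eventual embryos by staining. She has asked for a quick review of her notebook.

Embryos in such experiments come from mothers in which mitotic recombination has made some germ cells homozygous mutant. Those mothers must first survive as grh/ovoD heterozygotes, and hers will not. The common 2R ovoD chromosome is lethal over grh alleles, probably through an insertion in grh, though that explanation is inferred. She should expect essentially only balancer adults, however many vials she adds.

She should restart with males carrying ubi-GFP on the same arm and FRT. After heat-shocking larvae at 37°C for one to two hours on two consecutive days, she can mate non-balancer virgins to GFP-free males and hand-pick nonfluorescent embryos before fixing. Only mutant clones make eggs without GFP, so the yield will be low. Unshocked mothers should give essentially none.

Her staining plan also needs a check. Without maternal grh, ftz-lacZ may be undetectable, making balancer carriers look like zygotic nulls. Unless about half the selected embryos show stripes, she should validate a different marker or leave zygotic genotype unassigned.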